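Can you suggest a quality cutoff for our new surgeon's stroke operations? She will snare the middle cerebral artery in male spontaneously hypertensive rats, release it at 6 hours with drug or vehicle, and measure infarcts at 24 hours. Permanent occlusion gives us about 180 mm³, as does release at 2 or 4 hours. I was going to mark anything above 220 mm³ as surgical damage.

Drop that cutoff, because it could reject most of her correctly operated vehicle rats. Expect them to average around 270 mm³, or 1.5 times your permanent value. Late reflow can add injury that an early plateau gives no hint of.

That estimate is tentative and other laboratories' findings conflict, so have her pilot 6-hour release alongside permanent occlusion and shams. Larger infarcts with more swelling and clean shams point toward reflow injury, whereas damaged shams point toward technique. Then assess the drug against vehicle rats released at the same hour.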